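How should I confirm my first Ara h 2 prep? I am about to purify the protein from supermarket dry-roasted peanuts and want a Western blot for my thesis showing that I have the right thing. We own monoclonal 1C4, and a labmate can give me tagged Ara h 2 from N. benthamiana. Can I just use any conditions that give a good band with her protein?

The usual approach with a disulfide-rich protein is to skip reductant and let the recombinant confirm the conditions, but here that produces a convincing false negative. Your labmate's protein is detected by 1C4 whether reduced or not. Ara h 2 purified from roasted peanuts is detected only when reduced. You could do a perfect purification and conclude that you had isolated something else.

So put DTT in your sample. For a 4× loading buffer, use 200 mM Tris, 300 mM DTT, 4% SDS, 40% glycerol and bromophenol blue. Bring it to 1× with your protein, heat for 10 minutes at 95 °C, and load 2 µg per well. Run the gel, transfer onto nitrocellulose, and use a 1:1,000 dilution of 1C4 followed by alkaline phosphatase color development. You are looking for isoform bands at roughly 16–18 kDa.

Roasting or purification might leave a disulfide-dependent structure that conceals the epitope, though that is only a possible explanation. Reduction works whatever the cause, so use DTT from your very first blot.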